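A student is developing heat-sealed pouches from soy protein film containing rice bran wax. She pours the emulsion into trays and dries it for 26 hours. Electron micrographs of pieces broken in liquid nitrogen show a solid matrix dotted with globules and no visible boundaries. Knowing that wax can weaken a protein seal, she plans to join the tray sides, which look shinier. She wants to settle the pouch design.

**1. Do the micrographs establish that the tray side is mostly protein?**

They do not. Fracture SEM chiefly reveals surface shape, and a wax-rich zone can adjoin protein without an obvious boundary. Internal globules can coexist with wax layers at both faces. Buoyancy is no guarantee either, because the lower layer may even be the thicker one.

**2. What should she do before choosing a sealing face?**

She should color the wax with Sudan III, emulsify it and make the film as before. The decisive step is to inspect cross-sections near 200× with differential interference contrast, looking for dyed bands along either edge. A film without wax helps her recognize optical artifacts. She should also scan several spots on each face by SEM at 1000–2500×, since wax deposits can be patchy.

**3. How does the outcome guide the design?**

With one waxy face, she should try sealing the other. With two, she could try finer droplets or faster drying and check again. Evenly distributed dye and matching surface evidence make either face a candidate. Hidden layering is only thinly documented, so she should assume no outcome, and she should confirm her choice with peel tests.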